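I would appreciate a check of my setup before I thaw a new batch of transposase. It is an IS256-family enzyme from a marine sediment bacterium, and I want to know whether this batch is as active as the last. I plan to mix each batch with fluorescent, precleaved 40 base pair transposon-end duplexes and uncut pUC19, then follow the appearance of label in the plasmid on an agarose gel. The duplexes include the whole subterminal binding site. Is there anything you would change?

A copy-out/paste-in transposase can prefer different DNA topologies at different steps. Supercoiling can be a problem when the plasmid is the donor and the enzyme must join its two ends into a Figure-eight intermediate. For that reaction, you would linearize the donor before adding protein.

Your ends are supplied as precleaved duplexes, so you are measuring integration, and pUC19 is only the target. Supercoiled DNA suits that role, so keep the plasmid uncut and proceed as planned.

Test both batches at the same submicromolar concentration, using the same buffer and the same plasmid preparation. Your duplexes are long enough and contain the binding site the enzyme needs. Include a tube without protein, and take several time points so that a plateau does not conceal a difference. Stop the reactions and remove the protein before loading the gel, so that bound duplex is not mistaken for integrated duplex. Then compare how quickly label accumulates in the plasmid products. Similar rates would mean that the batches have comparable integration activity.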